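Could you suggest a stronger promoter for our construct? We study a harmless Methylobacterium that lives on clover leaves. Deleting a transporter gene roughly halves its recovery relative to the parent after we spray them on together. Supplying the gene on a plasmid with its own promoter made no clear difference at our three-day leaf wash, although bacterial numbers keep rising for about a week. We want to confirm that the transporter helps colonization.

Extend the experiment before changing the promoter. Your wash falls during population growth, and plasmid rescue of a small defect can become visible only well into the plateau. That lesson comes from limited work on Pseudomonas effectors in bean, so your organism needs its own time course. Strong expression can also impose a cost of its own.

1. Follow the parent on clover and choose washes during rapid growth, as numbers level off, and late in the plateau. Declare the last your main endpoint and sow accordingly.
2. Compete the deletion and the plasmid-bearing deletion separately against the parent at 1:1. Sample both on every date, with at least three replicates in each of three experiments.
3. Divide each recovered test/parent ratio by the sprayed ratio, take logs and calculate confidence intervals.
4. Look for the plasmid strain significantly outperforming the deletion. A log value still below zero means partial rescue, while one tightly around zero fits full rescue.

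Include an empty vector and measure plasmid retention. If the deletion itself eventually catches up, judge rescue while its defect persists.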